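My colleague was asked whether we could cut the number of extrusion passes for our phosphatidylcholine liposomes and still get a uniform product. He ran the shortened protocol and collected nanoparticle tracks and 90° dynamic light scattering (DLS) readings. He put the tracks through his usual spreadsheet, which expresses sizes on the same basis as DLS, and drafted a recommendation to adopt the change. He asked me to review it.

The recommendation should wait, because the spreadsheet applies thin-shell intensity weighting. Expect that step to leave relative variance about 40% short of the DLS polydispersity index while doing little for agreement between means. An inadequately extruded product could thus appear monodisperse.

He should obtain number fractions pᵢ at diameters dᵢ by iterative maximum likelihood and use them unchanged. The mean, m = Σpᵢdᵢ, belongs alongside the cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m² alongside the index. Neither proves the true width, so we should drop passes only if both support uniformity across replicates.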